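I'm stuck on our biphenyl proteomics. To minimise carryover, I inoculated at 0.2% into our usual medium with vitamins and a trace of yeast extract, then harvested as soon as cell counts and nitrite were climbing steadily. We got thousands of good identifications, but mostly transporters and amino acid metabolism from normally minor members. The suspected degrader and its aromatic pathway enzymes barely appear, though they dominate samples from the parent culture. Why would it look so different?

You most likely harvested organisms growing on the yeast extract, and possibly the vitamins, before biphenyl degradation had got going. At 0.2%, the degrader needs about nine doublings to regain its parent density, while fast growers can bloom within days and produce nitrite too. Steadily climbing counts and nitrite can therefore mean that little or no biphenyl has been used yet. Even 10 mg/L of yeast extract can support millions of cells per millilitre, and transporters and amino acid metabolism fit that diet.

Less likely, the degrader stalled because of accumulated nitrite or dilution of a partner. Biphenyl measurements and degrader qPCR on any remaining culture will help distinguish these, since a late degrader will eventually increase and a stalled one won't.

For the next attempt, I'd do the following.

1. Inoculate at 5 to 10%, washing the cells anoxically if carryover matters.
2. Omit the yeast extract, or reduce it to the minimum that works.
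3. Run matched bottles without biphenyl to show how much growth and nitrite are background. If that persists without yeast extract, test a set without vitamins too.
4. Harvest at least three replicates when roughly a third to half of the biphenyl has gone. Go by measured loss, since bottles drift out of step and nitrite accumulation may even slow once degradation starts. Extract whole sacrificial bottles, because biphenyl is poorly soluble and sticks to surfaces.
5. Confirm degrader abundance before paying for proteomics, and collect cells attached to crystals or carrier too.

If transfers remain slow, refeed the parent and sample it during active degradation. Keep your present data as a useful background comparison.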